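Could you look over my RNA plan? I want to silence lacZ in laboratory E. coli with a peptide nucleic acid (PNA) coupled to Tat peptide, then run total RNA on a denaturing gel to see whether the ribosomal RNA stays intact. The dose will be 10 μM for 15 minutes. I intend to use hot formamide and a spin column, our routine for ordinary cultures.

Use lysozyme, then RLT buffer, then column cleanup. In dilute Salmonella treated with 10 μM Tat-PNA, hot formamide gives shifted 23S and 16S bands even after a column, although it works on untreated cells. Lysozyme and RLT give normal bands. Whether E. coli behaves alike is unsettled, so your ordinary cultures cannot vouch for treated ones.

Stabilize with RNAprotect, pellet, and incubate for 5 minutes in TE, pH 8.0, with 0.5 mg/ml lysozyme. Add 3.5 volumes of RLT and ethanol to 60%, and purify on miRNeasy columns. Judge the extraction from the conjugate lanes, running water and free Tat controls beside them.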